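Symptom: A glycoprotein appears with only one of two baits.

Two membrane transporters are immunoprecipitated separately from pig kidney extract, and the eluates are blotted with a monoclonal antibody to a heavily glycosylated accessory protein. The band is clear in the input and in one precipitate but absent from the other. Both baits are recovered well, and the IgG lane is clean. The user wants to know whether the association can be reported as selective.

Action: Check with other epitopes first. The second transporter may bind a differently modified pool that your monoclonal misses, which these controls cannot exclude. Divide each reduced eluate among replicate blots, each with input and IgG lanes. Probe with two antibodies against well-separated regions away from likely glycosylation sites. Accept association when both reproducibly exceed IgG, even if the monoclonal shows nothing. Report no detectable association only when every probe is negative despite good bait capture. How often this problem occurs is unknown, so let the extra blots decide.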